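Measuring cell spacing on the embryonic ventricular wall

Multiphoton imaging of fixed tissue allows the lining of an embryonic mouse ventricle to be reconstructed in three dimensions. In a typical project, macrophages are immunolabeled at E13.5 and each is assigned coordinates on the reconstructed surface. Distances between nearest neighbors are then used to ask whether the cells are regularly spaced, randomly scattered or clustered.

Use thick vibratome slices, and re-embed each in agarose before applying antibodies. The gel supports macrophages that otherwise have only their attachment to hold them, preserving approximately their living density and arrangement. Slide-mounted cryosections look secure, yet let these cells detach and heap up on the glass. Unprotected floating slices lose them unevenly. Either preparation can create false clusters and gaps, whatever microscope follows.

Begin with an agarose-embedded brain whose ventricles are intact, and section it at about 500 µm. Handling each slice as little as possible, cover it with drops of agarose and a coverslip. Remove the coverslip after gelling. Label through the gel for CD206 and ZO-1, including Iba1 when no reporter is present. Take coordinates only from attached cells, away from cut faces and at depths with consistent signal.

The method rests on sparse evidence, and fine spacing should be verified directly by recording reporter-positive cells before and after labeling. Other ages, deep regions and counts based on Iba1 each require their own validation.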